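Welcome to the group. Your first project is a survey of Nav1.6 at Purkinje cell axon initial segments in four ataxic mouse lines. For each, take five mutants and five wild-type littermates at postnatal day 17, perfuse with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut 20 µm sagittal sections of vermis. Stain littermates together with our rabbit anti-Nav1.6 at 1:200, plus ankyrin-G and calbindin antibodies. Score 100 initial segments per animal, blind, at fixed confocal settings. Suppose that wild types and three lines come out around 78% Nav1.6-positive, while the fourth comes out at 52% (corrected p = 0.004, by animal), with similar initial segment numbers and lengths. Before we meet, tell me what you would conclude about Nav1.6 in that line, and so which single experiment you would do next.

The tempting reading is that a subset of Purkinje cells in this line lacks Nav1.6 at the initial segment. Chance is unlikely with a corrected test by animal, and blind scoring of littermates stained together makes bias or batch effects poor explanations. Similar segment numbers and lengths argue against lost or shrunken structures. I believe the staining differs.

But why are wild types only 78% positive? By day 17 I would expect essentially every Purkinje initial segment to carry Nav1.6, so immaturity is a weak explanation for missing over a fifth. The antibody has to reach a channel packed into a dense scaffold of ankyrin-G and spectrin, which has been crosslinked by perfusion and then a whole night in formaldehyde. Sodium channel epitopes there are readily masked, and good ankyrin-G staining does not show that they remain accessible. The agreement among the other lines only tells me that any masking is reproducible.

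If many normal segments are already near the detection threshold, a modest reduction in every cell could take 78% down to 52% without any cell losing the channel. Complete loss from a subset could give the same score, as could an altered scaffold that masks the epitope more. Those imply different mechanisms. A cerebellar blot would not resolve them, and recordings or trafficking experiments would be premature.

I conclude, with good confidence, that Nav1.6 is less detectable in this line under this fixation. Reduced abundance is plausible, but absence is unproven. My next experiment is to repeat the staining in new day 17 mutants and littermates with light fixation, say 1% paraformaldehyde and no overnight postfix, measuring Nav1.6 intensity in every sampled ankyrin-G-defined Purkinje segment. With wild types near 100% positive, that should show whether the mutant distribution shifts down, splits in two or becomes normal.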